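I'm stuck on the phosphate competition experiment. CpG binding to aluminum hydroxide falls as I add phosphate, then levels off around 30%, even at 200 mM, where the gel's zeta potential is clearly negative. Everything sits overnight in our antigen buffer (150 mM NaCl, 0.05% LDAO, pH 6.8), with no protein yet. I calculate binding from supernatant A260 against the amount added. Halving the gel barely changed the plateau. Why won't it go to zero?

That 30% probably isn't bound, since it barely depends on the amount of gel. I suspect LDAO, whose protonated form may precipitate the CpG that phosphate frees, even near neutral pH in clear-looking saline. This doesn't happen in every system, so check yours. Tube losses or an overestimated input are less likely.

Incubate gel-free CpG overnight with and without LDAO, at 0 and 200 mM phosphate. Read A260 before and after spinning against matched blanks.

1. Loss only with LDAO implicates the detergent. Omit it or substitute polysorbate 80. If your antigen needs LDAO, try much less or pH 8, and recheck recovery with protein present.
2. Overnight loss with or without LDAO suggests sticking, so use low-binding tubes.
3. Low readings even in a fresh water dilution mean the stock needs requantifying.

Then repeat the curve, calculating binding against a spun, gel-free control at each phosphate concentration, but only where that control matches detergent-free CpG. A control that also loses CpG can skew binding either way.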